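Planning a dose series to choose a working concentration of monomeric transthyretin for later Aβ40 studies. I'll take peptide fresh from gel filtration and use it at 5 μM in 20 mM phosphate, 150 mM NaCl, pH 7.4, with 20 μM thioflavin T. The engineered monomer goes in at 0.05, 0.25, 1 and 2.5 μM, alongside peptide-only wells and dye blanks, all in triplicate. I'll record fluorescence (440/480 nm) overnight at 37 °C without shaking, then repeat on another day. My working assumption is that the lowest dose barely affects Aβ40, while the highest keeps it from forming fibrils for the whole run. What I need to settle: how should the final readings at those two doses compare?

The obvious expectation is a high final reading at 0.05 μM and a near-blank one at 2.5 μM, since thioflavin T reports fibrils. That could be undone if transthyretin formed dye-binding aggregates itself, brightening the top-dose wells despite full inhibition. However, the engineered monomer aggregates readily mainly at acidic pH or much higher concentrations. At 2.5 μM and pH 7.4, unshaken for one night, it should contribute very little beside the Aβ40 fibril signal.

The simple expectation holds. The 0.05 μM wells should finish close to the peptide-only wells, whether those have plateaued or are still climbing, and the 2.5 μM wells should finish much lower, near the dye blanks.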